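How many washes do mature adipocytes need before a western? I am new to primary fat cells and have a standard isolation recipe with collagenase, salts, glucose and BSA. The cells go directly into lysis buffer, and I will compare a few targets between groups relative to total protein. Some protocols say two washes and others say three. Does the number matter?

Three is fine, but what you digest in matters more. Take the BSA out of your recipe and keep it out of the washes too.

Once albumin has been added, even three additional washes can leave plenty behind, and whether further washing would clear it is unknown. A fat cell is mostly lipid, so the residue can be a sizable share of what you measure as protein. You then load too little cellular material and underestimate expression. Albumin can also attract antibodies, producing a spurious 60–65 kDa band that passes for a nearby target such as GLUT4.

Yield appears to survive the omission, though the evidence is slight. Try both buffers on a single tissue sample, compare the cell harvest, and check the membrane with an anti-BSA antibody. You would need separate validation before using such cells for culture or functional assays.

If you really must keep BSA, wash thoroughly and normalize to a cellular protein you have validated, with actin as the first candidate. Any spurious band will still be there.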